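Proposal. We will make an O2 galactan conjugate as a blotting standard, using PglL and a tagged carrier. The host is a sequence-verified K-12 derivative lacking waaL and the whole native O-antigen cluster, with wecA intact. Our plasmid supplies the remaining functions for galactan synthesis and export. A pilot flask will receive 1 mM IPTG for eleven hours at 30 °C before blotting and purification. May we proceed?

Review. Whenever a pathway is moved into an established strain, I ask what related machinery already lives there, because its interference will be blamed on the newcomer. Ordinary K-12 keeps most of its O-antigen genes despite making no O-antigen. With PglL and this galactan, the wbbH to wbbL block can leave about nine tenths of the carrier unmodified, even in a waaL mutant.

That requires the block to be present, and it lies within the cluster that your host lacks. You also retain wecA to initiate the glycan. No further strain construction or host comparison is called for, so please run the pilot as described.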